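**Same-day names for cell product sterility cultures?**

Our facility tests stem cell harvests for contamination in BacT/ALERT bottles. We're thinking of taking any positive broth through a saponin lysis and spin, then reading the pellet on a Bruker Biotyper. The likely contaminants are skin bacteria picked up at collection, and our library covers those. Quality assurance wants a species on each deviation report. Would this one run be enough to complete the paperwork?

It will be when it returns a reliable name, but you need plates for the occasions when it doesn't. Direct preparations can miss a species that the library knows perfectly well. In blood cultures, alkaline Brij 97/CAPS lysis with filtration and Vitek MS works for most organisms yet misses *Cutibacterium acnes*, one of the skin bacteria you care about. It is identified from colonies.

Your material, detergent, separation and instrument all differ, so don't presume either outcome. Findings also vary from lab to lab. Seed a few bottles containing blood or spare product with *C. acnes*, and compare pellet and colony readings. You should get the name from colonies. If the pellets fail, specify colonies for that species in your procedure.

For real positives, streak untreated broth onto aerobic and anaerobic plates before adding saponin. Mark a no-match as unresolved, then run its colonies on the same Biotyper and library. Budget 18–48 hours, with longer anaerobic incubation for *C. acnes*, and keep the deviation open until those plates have been read.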